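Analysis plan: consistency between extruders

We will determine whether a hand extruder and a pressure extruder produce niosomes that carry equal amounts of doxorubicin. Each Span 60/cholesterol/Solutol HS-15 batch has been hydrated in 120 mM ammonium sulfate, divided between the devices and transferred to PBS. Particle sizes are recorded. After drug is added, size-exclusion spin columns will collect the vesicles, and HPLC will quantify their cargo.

Both arms will be loaded without heating. Borrowing the 60 °C step from liposome protocols would depress uptake, seemingly because hot niosomes lose their gradient, and could obscure a difference between devices.

Each portion will first be freshly exchanged into 0.1 M Tris at pH 9.0, since staying in PBS would forfeit about half the attainable entrapment. It will then receive 100 µL of doxorubicin (1 mg/mL in saline) per 900 µL and stand in darkness at room temperature. Columns will be run after 15, 30 and 60 minutes.

After dissolving the vesicles, we will calculate entrapment as 100 × drug mass in the vesicle fraction/drug mass applied, correcting for vesicle recovery. Devices will be compared within batches at matching times.

Vesicles with Tris inside and outside will estimate the substantial uptake that occurs without a gradient. Drug alone will reveal column breakthrough, and totals before and after incubation will reveal alkaline degradation. Because these conditions rest on little replication, we will verify them against one heated portion.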